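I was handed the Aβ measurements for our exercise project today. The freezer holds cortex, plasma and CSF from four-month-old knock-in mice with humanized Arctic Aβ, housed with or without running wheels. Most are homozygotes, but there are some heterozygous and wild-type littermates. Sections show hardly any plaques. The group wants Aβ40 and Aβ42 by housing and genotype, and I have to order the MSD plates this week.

My instinct is to order 6E10, since Arctic changes a residue in the stretch that 4G8 recognizes. But that only tells me binding might change. What rises above the blank also depends on background, epitope exposure and the mix of peptides. For brains like these, 4G8 is actually said to be more sensitive. That claim has little data behind it, so I will request both kits. If only one is approved, it will be 4G8, which also detects the mouse Aβ in our wild types.

I will homogenize the cortex in Tris-buffered saline, spin for an hour at 100,000 g, keep the soluble fraction and give the pellet three hours in 5 M guanidine.

The deciding step is to run identical homozygote pools through both kits, because synthetic peptide in buffer cannot show how they perform in tissue. My dilution series will begin at the 4G8 working conditions: neat soluble extract, 1:20 guanidine extract, 1:4 plasma and roughly 1:25 CSF. At 1:20, 250 mM guanidine remains, so those standards need it too, with matching adjustments as I dilute further.

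For Aβ40 and Aβ42 in turn, I will find the last quantifiable dilution with acceptable linearity and spike recovery, and keep the kit that goes furthest.

Winning that test would not prove that 4G8 binds Arctic peptide normally. If knock-ins show less Aβ40 than wild types, either altered cleavage or weaker binding could explain it. Absolute genotype comparisons will therefore need synthetic Arctic and mouse peptide standards.

I will list Aβ42/Aβ40 beside the concentrations, since a detection factor common to both divides out. The fold change between running and sedentary homozygotes should be protected in the same way. I cannot assume that for heterozygotes, whose proportions of mouse and mutant peptide could shift.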